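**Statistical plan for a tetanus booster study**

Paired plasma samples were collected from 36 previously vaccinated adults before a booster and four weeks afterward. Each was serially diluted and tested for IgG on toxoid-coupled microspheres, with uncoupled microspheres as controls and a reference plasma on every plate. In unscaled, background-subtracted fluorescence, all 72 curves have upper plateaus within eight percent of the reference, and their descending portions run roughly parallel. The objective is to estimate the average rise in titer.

The upper plateaus agree to within eight percent of the reference at both visits. Together with the parallel slopes, this means that samples differ mainly in horizontal position, so EC50 will be the primary readout.

A different choice would be needed if plateaus varied widely between samples, as they can in bead serology. Individual midpoints would then discard informative height differences, and curve area or a single-dilution signal could track antibody level better. These curves show no such spread.

The analysis will proceed conventionally.

1. We will fit a four-parameter logistic model to each series and express its EC50 as a reciprocal dilution.
2. We will inspect residuals and repeat any series whose midpoint falls outside the tested range.
3. We will monitor the reference plasma's EC50 for drift between plates.
4. For each participant, we will calculate log2(EC50 after / EC50 before).
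5. We will average those values, calculate a 95% confidence interval using the t distribution, and back-transform the results to report the geometric mean fold rise in titer.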